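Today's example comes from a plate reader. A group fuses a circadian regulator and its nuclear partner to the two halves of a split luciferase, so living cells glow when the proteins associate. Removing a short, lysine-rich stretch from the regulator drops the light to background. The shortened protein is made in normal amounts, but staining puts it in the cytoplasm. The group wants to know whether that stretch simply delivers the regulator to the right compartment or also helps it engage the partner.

Most people would first attach a viral nuclear localization signal, an NLS, to the shortened protein. If the light came back, they would conclude that the stretch is only for import. But they have removed one basic patch and supplied another, and the newcomer might replace it in binding too. Attaching it at the far end gives no protection, since protein chains bend. Turning the whole stretch into alanines gets you no further, because import fails and you need the same rescue.

What you need is a mutant that reaches the nucleus on its own signal. Begin by aligning the stretch with the four-residue core of a classical monopartite NLS. Importin depends on the basic residues at positions one, two and four, and cares least about three. If your signal is bipartite or nonclassical, you must first find its tolerant positions.

Now change position three alone, adding no NLS. Build an alanine version and a milder one. If a nuclear paralog binds the partner poorly, borrow its third residue. Image both luciferase fusions to confirm that they are nuclear, check their abundance, and read them alongside wild type and the deletion. A nuclear mutant that goes dark implicates the stretch beyond import, whatever a rescue shows. One that still glows tells you only that position three tolerates those changes, since the basic residues could do both jobs.

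Then work in reverse. Convert the paralog's own NLS into your motif and confirm unchanged localization. Try each candidate site, because a neighboring fold can block access. Even a modest gain supports your case, while no gain says little.

The evidence for this approach is thin and comes from co-immunoprecipitation, so check your mutants that way too. Substitution by the added signal is an untested explanation. Flanking regions may also contribute, and neither readout proves direct contact or importance in the animal.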